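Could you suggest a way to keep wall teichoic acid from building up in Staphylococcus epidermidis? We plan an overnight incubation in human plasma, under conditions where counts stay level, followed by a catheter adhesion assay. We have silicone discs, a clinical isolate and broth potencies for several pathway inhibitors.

Those potencies describe life in a laboratory medium, and organisms are often easier to overcome there than in realistic surroundings. Wheat that fends off bunt fungus in the field can fail indoors, probably because of prolonged artificial chilling. Your broth figures could similarly promise too much, and unchanged adhesion would then wrongly clear the polymer.

For your species this is only a suspicion. However, in non-dividing S. aureus in serum, the export inhibitor targocil leaves D-alanylated teichoic acid elevated even at 128 µg/ml, while inhibitors of the first enzyme prevent the rise. Nobody knows why. Compare targocil with those inhibitors, tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml, in separate plasma cultures. Check viability, measure polymer and D-alanine, and choose treatments that hold both at broth levels.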